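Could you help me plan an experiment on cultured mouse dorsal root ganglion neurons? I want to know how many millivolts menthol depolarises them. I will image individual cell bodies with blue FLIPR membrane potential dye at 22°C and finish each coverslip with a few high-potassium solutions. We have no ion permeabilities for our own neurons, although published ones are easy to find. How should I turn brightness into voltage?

Calibrate with a Nernst fit restricted to K⁺ above 10 mM, and inspect its slope before converting anything. The Goldman-Hodgkin-Katz equation with published permeabilities understates responses by a third to a half in some HEK cultures, where this fit lands within about 10% of voltage clamp. If that gap arises from giving other ions too much weight, any K⁺-dominated neuron would be vulnerable too.

Start at 5 mM K⁺ and step to 15, 30, 60 and 120 mM, replacing Na⁺ and holding dye and quencher constant. Subtract background, then divide each 30-second plateau by baseline to get F/F0. Regress ln(F/F0) on ln(K/5) with an intercept. The slope is the dye's apparent charge, |z|, which voltage clamp puts near 0.7.

Ganglion cultures like yours give about 0.6–0.7, though that is only indirect support for the K⁺ dominance the fit needs. A slope of 1 or more points towards understated responses, while one far under 0.6 could mean they are doubled or worse.

For each preparation with a straight line near 0.6–0.7, convert menthol responses as ΔV = (25.4 mV/|z|) × ln(F/F0). Patch the others before quoting millivolts.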